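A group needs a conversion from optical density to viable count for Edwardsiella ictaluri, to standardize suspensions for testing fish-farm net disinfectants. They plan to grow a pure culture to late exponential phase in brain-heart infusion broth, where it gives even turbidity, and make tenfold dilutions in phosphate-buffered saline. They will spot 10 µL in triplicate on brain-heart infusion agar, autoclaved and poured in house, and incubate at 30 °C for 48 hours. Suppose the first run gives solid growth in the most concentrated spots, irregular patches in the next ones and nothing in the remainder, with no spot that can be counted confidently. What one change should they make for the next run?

Start with what tenfold dilutions ought to produce. If one spot holds too many colonies to separate, perhaps a few hundred, the next should hold tens and the next a few. Here growth goes from patches to nothing, so cells that should be present are apparently failing to form colonies.

The broth is evenly turbid, which argues against large clumps, and late exponential cells should be mostly alive. They then pass through buffered saline, where a brief stay is unlikely to kill them. Ordinary pipetting errors would distort the counts but would hardly remove the whole countable range.

Next, the drops land on agar. A wet surface could merge colonies into patches, but it would not empty the later spots. This species grows slowly, so short incubation is a more serious possibility. Still, 48 hours at 30 °C should normally give at least pinpoint colonies, and slowness alone should leave a fine, even stippling rather than ragged islands. Closer dilution steps would not help if isolated cells cannot grow.

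What could let a crowd survive where a single cell dies? Autoclaving a rich medium containing glucose and phosphate can generate peroxide, as can storing it in light. Edwardsiella ictaluri makes catalase, so a dense spot can collectively detoxify the agar beneath it. At intermediate density, only locally crowded areas would survive, giving irregular patches, and sparse cells would die before becoming visible. That accounts for all three zones. It also means that any count squeezed from these plates could seriously underestimate the live cells in a disinfectant challenge.

Their one change should be to add filter-sterilized catalase to the agar, at about 100 units per millilitre, once it has cooled to roughly 45 °C after autoclaving. As a check, they should spot the same dilutions on one unsupplemented plate. I expect separate, countable colonies to appear at dilutions that were previously blank. Peroxide remains an inference until that comparison is made, but I think it is clearly the likeliest cause.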